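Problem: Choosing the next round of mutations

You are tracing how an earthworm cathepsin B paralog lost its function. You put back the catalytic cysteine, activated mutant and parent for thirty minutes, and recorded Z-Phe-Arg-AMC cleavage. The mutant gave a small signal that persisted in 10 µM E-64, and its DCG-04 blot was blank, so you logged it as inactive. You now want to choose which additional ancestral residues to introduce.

These readings can arise when a revived paralog digests itself during activation and reacts poorly with inhibitor and probe. One mutation may already suffice, so retest before designing more.

Sample pepsin-bead activation densely over the first few minutes, add pepstatin, remove the beads, and assay at once beside identically handled parent and a pepsin-only mock. Check on a gel that processed parent survives. If only the mutant reproducibly cleaves substrate, faster with processing and concentration, record it as active whatever E-64 and DCG-04 show. Further mutations are then unnecessary for basic rescue.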